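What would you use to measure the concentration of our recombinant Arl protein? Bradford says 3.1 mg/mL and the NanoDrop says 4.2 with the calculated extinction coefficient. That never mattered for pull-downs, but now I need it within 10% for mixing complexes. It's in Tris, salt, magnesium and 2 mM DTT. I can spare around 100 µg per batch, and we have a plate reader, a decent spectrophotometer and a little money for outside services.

I'd use A280 corrected for bound nucleotide, calibrated once by amino acid analysis. Arl proteins usually co-purify with GDP or GTP, which adds roughly 8,000 per molar per cm at 280 nm. If your calculated coefficient is around 20,000 to 25,000, that could explain the whole gap, although Bradford isn't reliable to 10% either.

- For a working value today, multiply 4.2 by your coefficient divided by that coefficient plus 8,000. This assumes one nucleotide per protein. Include any tag in the calculation.
- For an accurate reading, spin the sample, dilute about 40 µg into 100 µL and scan from 240 to 340 nm in a quartz microcuvette. Blank with buffer of the same age, since oxidized DTT absorbs. An A260/A280 well above 0.6 supports bound nucleotide, while signal at 340 nm indicates scattering.
- Send two aliquots of about 20 µg from that stock for amino acid analysis. Mention the Tris, which can interfere. If it needs removing, measure A280 again afterwards on the sample you send.

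The resulting calibration should hold for later batches with the same A260/A280. If that ratio varies, use Bradford with frozen aliquots of your calibrated Arl as the standard.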